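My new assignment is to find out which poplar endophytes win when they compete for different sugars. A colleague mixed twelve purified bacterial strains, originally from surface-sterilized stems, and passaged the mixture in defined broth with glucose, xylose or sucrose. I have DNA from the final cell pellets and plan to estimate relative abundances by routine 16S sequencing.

Plant organelles carry rRNA genes that 16S primers can amplify, so extracts of plant tissue often yield mostly host reads. With stems, I would pilot chloroplast-discriminating V5–V7 primers plus size selection, adding host-matched C3-spacer blockers only if host reads remained abundant. Outcomes vary by lab, which is why each tissue needs checking.

My pellets, however, are purified strains grown in broth. They contain no poplar DNA to compete for primers. I will run our routine protocol with a blank and assign the reads to the twelve strains.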